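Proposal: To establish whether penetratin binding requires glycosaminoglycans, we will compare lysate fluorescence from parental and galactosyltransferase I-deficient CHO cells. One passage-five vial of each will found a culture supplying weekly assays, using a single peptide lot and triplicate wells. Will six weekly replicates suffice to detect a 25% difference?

Review: These replicates successively sample one growing population. If a subpopulation expands, they inherit a worsening bias that averaging cannot remove. Gene-edited cultures can drift like this, losing edited cells probably because those suffered most from the delivery reagent. Here, accumulating sugar producers would shrink the difference, and six runs could lend confidence to a false negative.

Replicate number cannot be settled until the control is verified. Heparan sulfate-positive cells, of unknown origin, can dominate even a low-passage mutant stock within weeks. Schedule heparan sulfate staining of both lines by flow cytometry alongside every run, and count only runs with a positive parent and a uniformly negative mutant. Reserve time to subclone a mixed stock, screen about twenty clones, and freeze a negative one before starting the series.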